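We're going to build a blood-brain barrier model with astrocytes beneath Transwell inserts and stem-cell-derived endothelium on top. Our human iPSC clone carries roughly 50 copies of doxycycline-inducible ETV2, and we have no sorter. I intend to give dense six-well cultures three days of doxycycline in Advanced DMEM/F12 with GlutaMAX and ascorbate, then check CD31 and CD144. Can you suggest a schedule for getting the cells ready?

Change the medium first. Your recipe is LaSR, which yields around 30% CD31+CD144+ cells, whereas ordinary DMEM/F12 yields above 95%. Advanced DMEM/F12 also contains insulin, and adding insulin to the ordinary medium lowers purity.

Plate 1–3 million cells per well on Matrigel in mTeSR with Y-27632. At 24 hours, rinse and begin three daily feeds of unsupplemented DMEM/F12 plus 1 µg/mL doxycycline. Because numbers drop, follow this with two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Then seed your inserts.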